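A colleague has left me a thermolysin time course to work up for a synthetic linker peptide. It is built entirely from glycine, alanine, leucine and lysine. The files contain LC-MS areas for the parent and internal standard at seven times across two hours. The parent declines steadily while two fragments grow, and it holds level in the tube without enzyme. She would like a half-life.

Is the parent signal enough here? It falls short when a peptide carries methionine or another readily oxidized residue, because uncut material shifts to higher masses and has to be added back. This linker has no such residue, so the parent represents the uncleaved pool, and the growing fragments confirm digestion. I'll do the ordinary analysis: divide parent area by internal standard area, normalize to the starting sample, and fit exp(−kt). Provided the curve fits well, I'll send her ln(2)/k as the half-life, together with the enzyme concentration.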